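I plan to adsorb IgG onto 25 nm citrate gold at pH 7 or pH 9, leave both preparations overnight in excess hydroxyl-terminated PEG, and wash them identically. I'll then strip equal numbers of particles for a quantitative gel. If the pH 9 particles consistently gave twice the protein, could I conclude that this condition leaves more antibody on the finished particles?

Following one coating with a large excess of another raises the question of competition, which penalises the weaker claimant to a fixed resource. An overexpressed cystine transporter, for example, probably underperforms because other transporters use the partner it needs to reach the cell surface.

On gold, the worrying rival is PEG-thiol. An overnight excess can leave adsorbed antibody undetectable, probably by bonding to the gold in its place, while sulfur-linked antibody is about half retained. Accounts conflict, so people using thiols should check their loading.

Your PEG ends in hydroxyl groups, however, and has no sulfur to form that bond. You are also measuring the finished particles directly. So yes, that conclusion would hold. Adsorb as planned, and read the bands against your usual IgG standards.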